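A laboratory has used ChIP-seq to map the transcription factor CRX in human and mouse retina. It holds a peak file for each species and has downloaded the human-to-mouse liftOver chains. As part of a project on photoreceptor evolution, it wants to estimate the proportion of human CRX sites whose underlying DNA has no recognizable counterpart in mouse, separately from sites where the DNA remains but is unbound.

An unmapped peak arises either because mouse has no recognizable counterpart or because the aligner overlooked one. Relaxing liftOver cannot restore a match that never entered its chains. Since pipelines anchor and filter differently, however, their oversights only partly coincide. Success in either of two independent sources is therefore evidence of alignability, and only joint failure should count against it.

Take N peaks, with assemblies matched across sources. Let liftOver at minMatch 0.1 place A of them. Let an independent multispecies alignment, such as Ensembl EPO, pair at least one base with a mouse base in B of them. The sum A + B counts the C shared successes twice, so the non-alignable fraction is 1 − (A + B − C)/N.

The liftOver estimate, 1 − A/N, exceeds this by (B − C)/N, which can be large even when A equals B. That excess may be around half the failures, but the evidence is narrow, so calculate it directly and check gene order around some recovered peaks. Finally, divide the alignable peaks into conserved and unbound by their overlap with mouse CRX peaks.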